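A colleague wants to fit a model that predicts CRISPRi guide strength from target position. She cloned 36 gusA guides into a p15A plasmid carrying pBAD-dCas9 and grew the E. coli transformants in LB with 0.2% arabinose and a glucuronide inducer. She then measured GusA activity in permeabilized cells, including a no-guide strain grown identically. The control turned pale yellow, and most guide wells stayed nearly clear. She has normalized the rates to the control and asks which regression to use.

Before fitting anything, remeasure without arabinose. At 0.2%, the sugar itself can hold GusA low, probably by catabolite repression, so strong and middling guides crowd together near background. Normalizing cannot recover those differences, and the regression would largely fit noise. Uninduced pBAD can leak enough dCas9 for roughly 100-fold knockdown. Because leakage varies between constructs, pilot a few promising guides first. Glucuronide should raise no-guide activity about a hundredfold, and good guides should undo most of that rise. If so, assay all 36 that way and model the new values.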